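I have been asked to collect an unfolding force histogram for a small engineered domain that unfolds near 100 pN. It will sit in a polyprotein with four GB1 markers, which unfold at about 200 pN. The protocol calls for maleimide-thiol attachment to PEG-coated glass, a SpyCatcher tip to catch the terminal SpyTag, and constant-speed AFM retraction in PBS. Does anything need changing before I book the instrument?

Pickup would matter if I were chasing nanonewtons. On these anchors, bench experience puts the maximum for SpyTag/SpyCatcher below that of reversible Fgβ/SdrG, which exceeds 2 nN. My domain, though, opens near 100 pN. Covalent tethers last long enough to unfold the markers at about 200 pN, so my event will be recorded well before detachment. Extra headroom would buy me nothing. I will keep the protocol as written, select single tethers with all four marker steps, and build the histogram from those.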